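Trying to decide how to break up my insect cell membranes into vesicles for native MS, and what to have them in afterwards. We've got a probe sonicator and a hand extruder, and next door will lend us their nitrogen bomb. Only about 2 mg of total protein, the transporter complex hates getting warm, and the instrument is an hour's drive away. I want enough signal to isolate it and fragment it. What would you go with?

I'd borrow the nitrogen bomb, provided it can handle about a millilitre. Cavitation doesn't heat the sample and tends to preserve complexes. Rehearse with buffer to check recovery, since dead volume is your main risk.

Suspend half your membranes at about 1 mg/mL in 20 mM HEPES, pH 7.4, 150 mM NaCl and 5% glycerol, with protease inhibitors and any stabilising ligand. Hold the chilled bomb at 750 psi for 15 to 20 minutes, then release dropwise. Clear debris at 5,000 g for ten minutes, and aim for vesicles of 100 to 200 nm, going up to 1,000 to 1,500 psi if needed.

Carry them on wet ice in that buffer, ideally the same day, because vesicles can clump in plain ammonium acetate. At the instrument, exchange one aliquot at a time into 200 to 500 mM ammonium acetate, pH 7.4, with 5% (v/v) glycerol, using a desalting spin column or one or two brief washes on a 100 kDa filter. Aim for 0.3 to 1 mg/mL. Glycerol is normally removed, but here it helps keep the spray going for long fragmentation runs and supercharges mildly, which may be enough for native membranes with little lipid to shed. That amount is a starting point for bacterial vesicles and may not suit insect ones, so compare a glycerol-free aliquot for resolved complexes and spray lifetime.

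To isolate the complex, you must release it before the quadrupole, so check that the instrument has strong source activation. Use tips of 4 to 5 microns and raise in-source trapping from 100 towards 300 V. If release is still weak, try 1 to 2% glycerol carbonate, added just before spraying. This stronger supercharger can ease ejection, but keep an untreated aliquot to check that it isn't splitting the complex. Then select the strongest charge state with a generous window and step up the collision energy.

If the bomb is too large, use the extruder in the cold room, with 11 passes each through prewetted 400 and 200 nm filters, expecting some loss. Sonication comes last, in one-second pulses in ice water with long rests. If the vesicles give too little signal, extract the reserved half in DDM, which costs you the native bilayer but is usually easier to measure.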